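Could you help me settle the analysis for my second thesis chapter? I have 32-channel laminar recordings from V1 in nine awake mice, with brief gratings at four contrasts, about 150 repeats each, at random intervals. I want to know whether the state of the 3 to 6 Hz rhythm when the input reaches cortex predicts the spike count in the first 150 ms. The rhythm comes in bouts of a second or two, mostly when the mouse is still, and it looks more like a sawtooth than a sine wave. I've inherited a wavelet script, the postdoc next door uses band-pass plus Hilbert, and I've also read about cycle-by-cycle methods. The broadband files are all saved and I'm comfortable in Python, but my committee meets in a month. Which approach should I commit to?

I'd commit to cycle-by-cycle analysis, using only data from before the response begins. It handles both of your complications, since it detects bouts and follows the sawtooth's real peaks and troughs. Wavelets and narrowband Hilbert distort asymmetric cycles and return a phase even when no rhythm exists.

The main trap with all three is that symmetric filters smear the evoked response backward, which can manufacture a relationship between phase and spiking. Cut each trial just before the earliest layer 4 response, often around 30 to 40 ms, before any filtering.

Choose one layer 4 channel per mouse using current source density. In the bycycle package, start with a 30 to 40 Hz low-pass and require three consecutive cycles, tuning the bout thresholds by eye while blind to spike counts. Because the stimulus interrupts the final cycle, define phase as the time since the last clear trough divided by the preceding period. Validate this at sham onsets in spontaneous activity, comparing truncated estimates with those from the intact recording. If they agree poorly, use autoregressive forecasting plus Hilbert, which also makes a good cross-check. Keep the wavelets for showing the bouts.

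For stationary trials within bouts, fit a negative binomial model per mouse, predicting spike count from the sine and cosine of phase, contrast, amplitude and, if available, pupil size. Then test the phase coefficients jointly across the nine mice. Count usable trials first: if bouts cover a quarter of them, you have only about 150 per mouse, so share the phase effect across contrasts. Compare bout and non-bout trials separately, again during stillness.

Run the spike analysis on the sham onsets too. The rhythm modulates firing without any grating, so the difference between real and sham phase effects is what shows a change in responsiveness. Get one mouse working this week, then freeze the settings for the other eight.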